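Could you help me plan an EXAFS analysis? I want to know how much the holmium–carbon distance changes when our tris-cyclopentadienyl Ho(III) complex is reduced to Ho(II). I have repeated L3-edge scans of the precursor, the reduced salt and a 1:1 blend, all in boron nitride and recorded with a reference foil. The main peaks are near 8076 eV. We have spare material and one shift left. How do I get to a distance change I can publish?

The usual approach is to confirm the oxidation state from the white line, the main absorption peak, and start fitting. That check is too weak here. Your Ho(II) is 4f¹⁰5d¹, and its diffuse 5d electron lowers the peak by only about 0.5 eV. You could unknowingly fit oxidized material, so first establish which scans represent Ho(II).

1. Confirm that all three samples were measured with identical settings, in an unfocused beam, under vacuum and at 100 K or below. Otherwise, recollect them. A focused beam at room temperature can cause oxidation within seconds.
2. Align the scans using the simultaneous foil, normalize them and compute d²μ/dE² with one grid and one smoothing setting. Use the lightest smoothing that makes the precursor's faint rising-edge shoulder reproducible.
3. Find that shoulder as an extra minimum 2–3 eV below the precursor's peak, near 8073 eV. It is separate from the white line's own minimum.
4. Make the deciding comparison. If the precursor shows this minimum, the blend shows it weakened and your salt lacks it at comparable noise, the salt was predominantly divalent. A residual minimum indicates Ho(III). If you cannot see it in the blend, its absence in the salt tells you nothing.
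5. Compare early and late scans, and exclude those in which it grows back.
6. Check that the salt's peak, where dμ/dE = 0, lies slightly below the precursor's. Finally, expose the salt to air and remeasure. The peak should move to the trivalent position. Look for the shoulder too, although decomposition products may lack it.

Now merge the scans that passed and fit both compounds with the same procedure. Trivalent contamination would tend to shrink the apparent distance change. Report the salt as predominantly divalent, since this test has no established detection limit and a purity figure would require a mixture series.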